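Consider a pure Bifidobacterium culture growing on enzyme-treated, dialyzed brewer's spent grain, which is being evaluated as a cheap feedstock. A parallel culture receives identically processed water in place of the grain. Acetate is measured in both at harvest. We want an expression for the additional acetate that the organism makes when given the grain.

The usual calculation subtracts the control's harvest concentration, which assumes equal starting levels even though dialysis may leave acetate in the grain.

Each final concentration F equals starting acetate S plus net production P. Therefore, F(grain) − F(water) = [P(grain) − P(water)] + [S(grain) − S(water)].

The second bracket can make the total positive even when acetate falls. The quantity we want is thus [F(grain) − S(grain)] − [F(water) − S(water)].

Retention through dialysis is too little studied to predict, so measure S in every flask, for every feedstock, immediately after inoculation.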